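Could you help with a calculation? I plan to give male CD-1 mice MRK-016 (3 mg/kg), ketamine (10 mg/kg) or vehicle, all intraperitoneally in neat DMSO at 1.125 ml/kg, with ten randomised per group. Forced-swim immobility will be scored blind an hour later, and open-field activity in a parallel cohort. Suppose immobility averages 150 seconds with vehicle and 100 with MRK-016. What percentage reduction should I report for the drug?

The calculation uses the vehicle group as its reference, so it is worth considering whether neat DMSO makes that a misleading baseline. Your volume works out to about 34 µl for a 30 g mouse, or 1.24 g/kg. Undiluted DMSO can irritate the peritoneum, and high doses depress movement, which could increase floating. However, marked motor impairment is mainly a concern at several grams per kilogram, and the hour before testing gives the initial discomfort time to subside.

All three groups also receive the same solvent dose, so a shared shift would leave the 50-second difference intact. Even if DMSO added 15 seconds to both means, the reduction without it would be 37% rather than 33%. To account for the result, DMSO would have to cause a large impairment that MRK-016 selectively reversed, which is unlikely at this dose. A baseline of 150 seconds also leaves ample room to see a decrease.

The other consideration is that a stimulant effect can reduce immobility without being antidepressant-like. That would affect your interpretation rather than the arithmetic, and your parallel open-field cohort addresses it when tested at the same interval after dosing.

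The reduction is therefore (150 − 100) / 150 × 100 = 33.3%. You can report that MRK-016 at 3 mg/kg reduced mean forced-swim immobility by about 33% relative to DMSO vehicle, from 150 to 100 seconds, one hour after injection.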